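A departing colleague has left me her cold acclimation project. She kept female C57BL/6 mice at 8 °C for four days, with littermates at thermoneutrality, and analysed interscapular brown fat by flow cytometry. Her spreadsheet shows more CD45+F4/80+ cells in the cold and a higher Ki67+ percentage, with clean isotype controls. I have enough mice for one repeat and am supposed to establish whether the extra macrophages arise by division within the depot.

I should spend the repeat on separating macrophages from dendritic cells and measuring cycling in each. By day four, roughly half the dendritic cells in this tissue may be monocyte-derived, and those express F4/80. They could supply her Ki67 signal while recruited macrophages raise the count. Clean isotypes cannot exclude this because the antibody binding is specific. Monocyte fate mapping would label both populations.

1. I will repeat both temperatures, give EdU two hours before harvest on day four, and add counting beads to the digests.

2. Within live CD45+F4/80+ cells, I will exclude eosinophils and monocytes and call CD64+MerTK+ cells macrophages. Among the rest, CD11c and MHCII will identify dendritic cells, with CD11b and CD209a marking the monocyte-derived ones. MHCII by itself would also catch resident macrophages.

3. If single-cell data are available, I will overlay Adgre1 with Mki67, Top2a and Birc5. Cd209a with Itgam will locate monocyte-derived dendritic cells, high Irf8 the type 1 dendritic cells, Folr2 with Mrc1 the resident macrophages, and Trem2 with Gpnmb the lipid-handling ones.

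4. For every subset and mouse, I will record cells per depot, share of the gate (w) and cycling fraction (p). The pooled reading is P = Σ(w × p), and each subset contributes w × p / P. If a quarter of the gate were dendritic cells cycling at 30%, with the rest cycling at 2%, I would read 9%, and five-sixths of that would be dendritic.

5. I will back-gate Ki67+ and EdU+ events onto the identity markers, and claim macrophage proliferation only if EdU rises once dendritic cells are removed.

I expect recruitment, but that is inferred from transcripts in one depot at one time point, and some macrophage division remains possible. For now, I am relabelling her counts and percentages as "F4/80+ myeloid cells", with dendritic cells noted as likely contributors.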